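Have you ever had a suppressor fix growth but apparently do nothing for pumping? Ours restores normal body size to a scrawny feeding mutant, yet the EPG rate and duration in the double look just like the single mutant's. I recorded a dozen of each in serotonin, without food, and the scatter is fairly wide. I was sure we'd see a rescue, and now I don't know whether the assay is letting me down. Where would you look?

My best bet is that the suppressor really does restore growth without restoring pump rate, which is quite plausible. But you have only tested pumping driven by serotonin, and the animals do their growing on food. I'd consider these explanations, in order:

1. The suppressor bypasses pumping. Animals might swallow more per pump, grind or absorb food better, or grow larger on the same intake. Compare uptake of fluorescent beads mixed with OP50 over 5 to 10 minutes, before the gut fills. Restored uptake at the same pump rate suggests more effective pumps, so film the isthmus and grinder. If uptake stays low, look at digestion or growth control.

2. Serotonin is hiding a rescue. It bypasses food sensing and drives the pharynx hard, so a suppressor acting upstream could be invisible. If pumping is rescued on a lawn, repeat the EPGs with bacteria or with less serotonin, say 2 mM instead of the usual 10 mM.

3. A partial rescue is lost in the scatter. A dozen per group reliably detects only a difference of about 1.2 standard deviations, and a modest gain could be enough for growth. Aim for 25 to 30 per genotype over three days, with a fixed time in serotonin, and examine pauses separately from the rate within bursts.

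The quickest way to separate these is to count pumps on food from slowed video, for 30 to 60 seconds in about 20 animals per genotype. Score blind, and include wild type and the suppressor alone. Match them by picking L4s the day before, since slow growers will be developmentally younger at the same age. If the suppressor alone is oversized, suspect an independent effect on growth.

Also check that your EPG clearly separates the single mutant from wild type, because otherwise it cannot show a rescue. The usual E to R duration ends at corpus repolarisation, so it may miss a change in the terminal bulb. Evidence on this is mixed, so check by measuring to the small, later r spike or timing the grinder on video before calling duration unchanged. If pumping and uptake both stay low, time to first egg and Oil Red O staining will help tell you whether the doubles are better nourished or merely bigger.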